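This procedure is for preparing female moth genitalia that may hold loose setae, especially when specimens are scarce or the male genitalia bear deciduous (easily shed) setae. Photographing only after extending the terminalia can understate what they held. In the mimallonid Micrallo minutus, the female has a pouch on each side of the papillae anales, and a pouch packed with loose setae loses most of them when the final abdominal segment is extended.

Extension itself probably pushes the setae out, although the accompanying handling or fluid movement could also dislodge them. The setae probably come from the male during mating, as his genital pouches can hold thick, deciduous setae of the same appearance. They could instead be the female's own.

Check for loss in your first few females with lodged setae by photographing the terminalia while retracted, after handling in fluid without extension, and after extension. Keep the views the same, and count the setae shed at each step.

If setae escape, the first thing to try is photographing the contents before the step that dislodges them, then collecting whatever comes out. Go on to extend the segment and photograph the anatomy. One way to make the images is to hold the preparation in ethanol under glass and focus-stack 30 photographs at 3×.

Save the contents of each side in a separate labeled vial, and use separate dishes and tools for each sex to exclude contamination. Compare the recovered setae with those of both sexes in length, thickness and shape, and look in the pouch for sockets that would suggest they grew there. Inspect both pouches before reporting asymmetry, and describe their structure separately from their contents. In M. minutus, the pair is symmetrical even when one is full and the other empty.

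This loss is known from M. minutus, whose genitalia are unusual for the family, so do not assume that it occurs throughout Mimallonidae. Descriptions of female Tostallo albescens and Auroriana florianensis include no such pouches or lodged setae. In other moths, an early photograph is a cheap precaution, as is postponing brushing, squeezing and flushing until it is taken.

By default, inspect and photograph any unfamiliar female while the terminalia are retracted, then extend them slowly under the microscope. If pouches or lodged material appear, save any contents and record both states. Otherwise, continue with routine preparation.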